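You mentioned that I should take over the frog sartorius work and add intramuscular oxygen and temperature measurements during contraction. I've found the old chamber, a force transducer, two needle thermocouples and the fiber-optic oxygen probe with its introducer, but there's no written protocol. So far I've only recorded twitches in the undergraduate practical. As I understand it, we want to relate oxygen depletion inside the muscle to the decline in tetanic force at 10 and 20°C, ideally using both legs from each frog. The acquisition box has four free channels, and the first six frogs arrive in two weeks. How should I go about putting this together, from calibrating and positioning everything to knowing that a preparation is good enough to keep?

Start with force alone, then add probes, because the introducer can damage this thin muscle enough to mimic fatigue.

- Record force, oxygen, and bath and muscle temperature. Calibrate with weights, a reference thermometer, and oxygen-free and air-saturated solutions at both temperatures.
- Keep the pelvic attachment, mount in aerated Ringer, and find optimal length using twitches.
- Try supramaximal 300 ms tetani, around 50 Hz at 10°C and 100 Hz at 20°C, every five seconds for fatigue.
- Insert probes along the fibers, with one short pass each, and withdraw the introducer. Keep muscles with three rested tetani within 5% and under 10% loss after insertion. Judge that loss from tetani, since twitches may miss puncture damage.

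Practice on two frogs, leaving one leg unprobed, then assign one leg per temperature. If insertion costs too much force, put the thermocouple alongside the muscle.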